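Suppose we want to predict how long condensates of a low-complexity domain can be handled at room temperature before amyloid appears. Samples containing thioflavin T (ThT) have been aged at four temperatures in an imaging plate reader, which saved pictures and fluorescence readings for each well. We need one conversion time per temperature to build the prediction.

Fresh droplets already light up ThT, probably through viscosity, and may look unchanged as fibrils accumulate. Pictures therefore need not register conversion.

The blank-subtracted whole-well signal adds fibril fluorescence, wherever it arises, to the starting glow: F(t) = F0 + A(t), where A is the net gain. At the plateau, A = Fplateau − F0. Dividing gives the completed fraction of the signal change:

f(t) = (F(t) − F0)/(Fplateau − F0).

For each clearly rising curve, use the time when f = 0.5, and confirm new fibrils by electron microscopy. Finish handling well before this half-time, since fibrils appear earlier.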